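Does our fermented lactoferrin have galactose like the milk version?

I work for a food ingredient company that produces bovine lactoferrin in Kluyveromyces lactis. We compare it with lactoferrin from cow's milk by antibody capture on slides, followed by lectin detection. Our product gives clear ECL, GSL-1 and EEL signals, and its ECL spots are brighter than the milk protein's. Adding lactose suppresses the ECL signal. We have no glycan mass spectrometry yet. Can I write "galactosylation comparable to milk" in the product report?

Best answer: Those data cannot support that statement yet. A yeast-made protein showing only high-mannose N-glycans can bind all three lectins, and can even outshine a galactosylated form with ECL or GSL-1. Lactose competition shows that the lectin's binding site is involved, but does not identify what it was holding.

The evidence is narrow, other labs report mixed results, and mannose cross-reactivity is only a plausible explanation. Test your own product as follows.

1. Capture with an antibody against an unmodified peptide epitope, with its glycans oxidized and blocked. If the epitope tolerates it, boil samples in 0.5% SDS for ten minutes to release associated glycoproteins, then dilute into nonionic detergent.
2. Confirm equal capture with an antibody probe. Run dilutions and compare where signal rises with input, since rankings can change with concentration.
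3. Make a negative control from each lactoferrin. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Include mock digests, verify removal independently and recheck capture. PNGase F is an alternative for N-linked ligands, including those of EEL, but it removes mannose-rich glycans too and cannot prove galactose.
4. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells. Investigate any digest that stays well above buffer-only spots. Positives must exceed the cutoff and lose signal on digestion.
5. Probe both proteins with microvirin, which is selective for high-mannose glycans, or the broader ConA or GNL. Wherever these bind, treat your three signals as ambiguous.
6. Claim galactose only with galactosidase sensitivity or mass spectrometry. Signal loss after Endo H implicates high-mannose or hybrid glycans.

Step 3 matters most. If your product proves galactose-free but stays bright, do not reuse it as the negative control for these lectins, because it could hide real positives.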